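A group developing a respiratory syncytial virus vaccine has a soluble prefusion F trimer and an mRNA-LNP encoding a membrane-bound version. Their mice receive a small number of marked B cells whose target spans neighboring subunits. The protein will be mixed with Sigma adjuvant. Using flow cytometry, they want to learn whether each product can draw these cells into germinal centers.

Start with the measurement, which is 100 × donor germinal center B cells / all germinal center B cells.

A donor cell enters the numerator only if its receptor can recognize the immunogen and enough intact epitope reaches it. The second condition depends on delivery. Host cells can fill the denominator by responding to other epitopes, even on damaged protein. A zero amid healthy germinal centers therefore cannot distinguish an unsuitable immunogen from unsuitable delivery.

Would injecting both products into muscle cancel the delivery term? It would only if route affected both equally. Yet an HIV Env apex trimer in Sigma adjuvant can prime intraperitoneally while barely doing so intramuscularly, where mRNA works well. Structural damage is an unproven explanation, and whether F behaves similarly needs a pilot.

The design follows. Give protein intraperitoneally and sample spleen. Give mRNA in the thigh and sample inguinal nodes. Add the same protein dose intramuscularly to test the route. Compare on day 13, verifying specificity with antigen and epitope-knockout probes. Any protein-to-mRNA ratio then describes entire regimens.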